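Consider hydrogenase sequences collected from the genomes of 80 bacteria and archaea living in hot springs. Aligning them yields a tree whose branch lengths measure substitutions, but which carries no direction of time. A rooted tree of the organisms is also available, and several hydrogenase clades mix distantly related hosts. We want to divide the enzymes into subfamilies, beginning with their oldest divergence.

Two genes sampled today have had equal time to evolve since their common ancestor, whichever genomes carried them. Under a clock, the ancestor a of leaves i and j therefore lies halfway along their connecting path, giving d(a,i) = d(i,j)/2. The relative departure is 2d(a,i)/d(i,j) − 1. Choosing the root that minimizes its root mean square over all pairs gives minimal ancestor deviation (MAD) rooting. Transfer leaves this argument intact unless it changes substitution rates.

The obvious alternative, minimizing the cost of losses, duplications and transfers, draws its signal from agreement with the organisms' tree. Transfer and reconstruction error both erode that agreement. Pricing these events at 1/2/5 gives better roots than 1/2/3, even with frequent transfer. Perhaps cheap transfers excuse wrong roots, though that explanation is untested. Under heavy transfer, even the better prices leave roots drifting toward the tips, visible as very lopsided basal splits.

Hence compute the MAD root first and reconcile to count transfers. Switch to 1/2/5 parsimony only at roughly 0.05 transfers per leaf or fewer, allowing 0.1 for a nearly flawless tree.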